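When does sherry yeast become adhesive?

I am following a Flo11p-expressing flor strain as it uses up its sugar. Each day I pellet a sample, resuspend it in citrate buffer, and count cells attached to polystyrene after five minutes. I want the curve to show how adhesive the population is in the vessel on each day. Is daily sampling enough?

Fix the preparation before adding time points. Flo11p can respond to force, so pelleting could create some of the adhesion you are plotting. A single spin with mild resuspension can make Als5p-bearing yeast bind over one and a half times as much, though that figure may not carry over to flor strains.

Use a buffered growth medium and move samples gently from vessel to polystyrene without centrifuging. If you must use citrate, first perform a mock exchange in the culture's own medium, on both early and late samples. Adopt it only if attachment agrees with directly sampled cells.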